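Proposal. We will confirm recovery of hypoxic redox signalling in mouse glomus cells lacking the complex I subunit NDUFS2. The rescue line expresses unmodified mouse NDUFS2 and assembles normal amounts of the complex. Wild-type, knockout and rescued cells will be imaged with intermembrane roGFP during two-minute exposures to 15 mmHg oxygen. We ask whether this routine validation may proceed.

Review. Judging a rescue from one compartment can be unsafe, because a different enzyme may recreate the expected signal from another location. The yeast bypass NDI1 is an example. It restores the intermembrane rise in glomus cells while also driving matrix reactive oxygen species up when they would normally drop, probably by leaking electrons on the side it faces. Such a rescue needs a matrix probe.

That problem requires a new catalyst, however, and the applicants introduce none. Returning the missing mouse subunit rebuilds ordinary complex I, with its original orientation and electron transfer sites.

The intermembrane measurement is therefore appropriate, and I recommend proceeding as written. A reversible hypoxic increase in F400/F484 in wild-type and rescued cells, with little change in knockouts, would support recovery of the native signal.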